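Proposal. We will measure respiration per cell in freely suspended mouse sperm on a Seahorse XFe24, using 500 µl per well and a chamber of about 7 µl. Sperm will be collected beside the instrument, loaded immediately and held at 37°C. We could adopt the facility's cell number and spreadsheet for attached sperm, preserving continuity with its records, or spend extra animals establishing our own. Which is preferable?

Review. Deterioration in transit is the customary objection to sperm assays, but collection beside the instrument removes it.

My concern is that most of the sample will be out of the probe's reach. Releasing cells from a surface spreads them through liquid that is never included in a given reading. Your chamber holds only 1.4% of the well, so the inherited settings would give a weak signal and per-sperm values roughly 70-fold too small. Against the facility's records, swimming would appear to shut respiration down.

Establish your own. On the smaller XFp, untethered mouse sperm read stably at eight million per 200 µl, with mixing renewing their oxygen. The equivalent for you is 20 million per well. Treat that as the centre of a titration, since your wells may reoxygenate differently, and require a full rebound each cycle without drift in rate. Rewrite the spreadsheet to divide by the post-run count per µl multiplied by your 7 µl chamber volume.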